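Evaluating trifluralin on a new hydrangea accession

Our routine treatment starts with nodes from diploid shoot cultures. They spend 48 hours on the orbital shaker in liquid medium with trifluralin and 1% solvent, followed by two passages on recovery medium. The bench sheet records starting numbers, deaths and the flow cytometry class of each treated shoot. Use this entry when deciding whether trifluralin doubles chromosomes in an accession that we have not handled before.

A hasty report credits every tetraploid to trifluralin, although shaking with solvent alone can yield tetraploid and mixoploid axillary shoots. That background is poorly characterized and could account for all of a low yield.

1. Screen the untreated stock, because existing mixoploidy can pass for new doubling.
2. Give each accession a concurrent solvent-only control with identical shaking, timing and passages, because no fixed correction is known.
3. Make it as large as each treatment. It takes about 60 shoots, all diploid, to exclude a 5% background.
4. **Put the controls through the cytometer too.** Survival says nothing about doubling. Sample one shoot per surviving node to avoid duplicate counts, and tally each ploidy class separately.
5. Subtract control from treated tetraploid yield, per starting node and per survivor, because only the excess measures the drug's effect. Add confidence intervals and use Fisher's exact test for small counts.
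6. Compare deaths likewise, since shaken controls can suffer heavy losses.
7. Include several doses, because a rising yield, or a plateau well above the control, supports a drug effect.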